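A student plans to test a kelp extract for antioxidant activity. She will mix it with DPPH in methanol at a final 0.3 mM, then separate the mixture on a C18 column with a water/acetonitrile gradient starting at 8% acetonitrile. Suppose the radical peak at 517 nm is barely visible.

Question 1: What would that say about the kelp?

Answer: Calling the extract a strong scavenger could credit it with the gradient's work. Water-rich, unbuffered gradients on C18 convert DPPH to its reduced form, DPPH-H. The extent varies, but the whole peak can vanish even at 1 mM.

Question 2: How can she tell whether her run does this?

Answer: With no acetic acid in the eluent, she should inject fresh DPPH alone at 0.3 mM under her gradient and under isocratic 60% acetonitrile, matching flow and injection volume. Less radical (517 nm) and more DPPH-H (330 nm) under the gradient indicate conversion.

Question 3: What should she do next?

Answer: If both runs give similar radical areas and radical/DPPH-H ratios, she can keep 0.3 mM. If she finds conversion, she should inject 0.5–2.5 mM DPPH under the gradient and find where the ratio levels off, ruling out detector saturation. The first thing to try is a final concentration on that plateau, such as 2.5 mM if it begins at 2 mM. She should then repeat the comparison and judge the kelp against a DPPH-only control on the same gradient.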